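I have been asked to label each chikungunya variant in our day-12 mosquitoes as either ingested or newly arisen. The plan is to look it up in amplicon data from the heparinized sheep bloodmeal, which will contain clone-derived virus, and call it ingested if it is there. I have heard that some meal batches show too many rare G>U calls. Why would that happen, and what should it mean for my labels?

The cause isn't settled. The excess does occur in this system, and it can appear in one batch while sparing another made from the same ingredients. Day-12 bodies and saliva lack it, even when they share a lane with the affected meal. That makes sample preparation or processing a likelier source than the sequencer or true variation in the stock. Guanine might be oxidizing in the blood, but damage or miscopying during extraction, storage or RT-PCR fits just as well. Acoustic shearing isn't required, since enzymatically fragmented libraries show it.

I can act without knowing the cause. An affected meal has some three to five times the usual number of calls, so a G>U variant that arose in a mosquito could match a spurious one and be labeled ingested. My lookup list needs checking before I use it.

First, I'll thin the reads from all meals and their co-sequenced mosquitoes to equal depth and call variants with every substitution type retained.

Second, I'll tabulate the frequency of each of the twelve types in every sample. If G>U is about equally low across them, the lookup goes ahead. If it towers in a meal, that list is suspect, and I'll note which allele frequencies the extra calls occupy.

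Third, I'll try replacing a suspect list with one from an unaffected meal of the same stock, or from the stock if its own table looks normal. I can't count on that as a tested correction, so I'll record which reference I used.

Fourth, if there is no replacement, I'll try removing G>U calls in that frequency band from both meals and mosquitoes. This sacrifices any real ones, including new variants I am meant to find.

Should it come to that, I'll report the ingested and new proportions both ways, mark matches to suspect calls as unresolved, and keep only the conclusions that survive both analyses.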